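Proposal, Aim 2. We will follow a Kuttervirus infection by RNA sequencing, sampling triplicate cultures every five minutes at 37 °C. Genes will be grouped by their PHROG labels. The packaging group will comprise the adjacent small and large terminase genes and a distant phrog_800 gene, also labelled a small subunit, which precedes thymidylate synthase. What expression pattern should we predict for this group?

Review. Your prediction would rest on a classification that you have inherited without testing. Sequence searches can place a protein securely in a family whose name is mistaken, and every expectation drawn from the name then carries that mistake.

Here the name would lead you to expect all three genes late, when DNA is packaged. But a second small subunit, lodged beside a nucleotide synthesis gene, may well belong to an earlier process. You could blur the group's average, or announce early expression of packaging machinery that is nothing of the kind.

The September 2021 label for phrog_800 is probably incorrect. Besides the redundant role and the metabolic neighbours, the protein matches deoxynucleoside kinase structures, and that agreement outweighs any family score. Please confirm the match in pdb70 for your isolate, checking that it extends beyond one small domain. Then move the gene to nucleotide metabolism as a putative deoxynucleoside kinase, noting the former label and release. Predict late expression for the terminase pair, and propose expression before or during replication for phrog_800, stating that this timing is only inferred.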